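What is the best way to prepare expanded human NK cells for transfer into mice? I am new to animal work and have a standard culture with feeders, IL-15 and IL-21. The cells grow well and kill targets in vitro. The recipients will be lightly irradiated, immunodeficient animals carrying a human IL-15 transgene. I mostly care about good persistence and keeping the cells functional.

Let the cells spend their last two to four days without cytokines. Stimulating them to the end feels safer for potency, but highly activated NK cells can make irradiated recipients lose weight in a day or two, alongside a rise in human IFN-γ. Mice usually recover, though certain donors cause drastic losses. Rinsing the cells just before injection does not calm them.

After roughly two weeks of expansion, wash them into RPMI plus 10% serum at around a million per mL, allowing spares for attrition. Try 48 hours first, and keep any top-up medium free of cytokines. CD69 should go down without a decline in viability, CD16, NKG2D or NKp46. Then wash and inject ten million intravenously. The transgene takes over their support, with no apparent penalty in persistence or antibody-dependent killing. Do not count on that in ordinary NSG mice.

This has not been widely replicated, so try each donor in a few irradiated animals. Track weight daily with humane endpoints, measure early plasma IFN-γ and check engraftment at three weeks.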